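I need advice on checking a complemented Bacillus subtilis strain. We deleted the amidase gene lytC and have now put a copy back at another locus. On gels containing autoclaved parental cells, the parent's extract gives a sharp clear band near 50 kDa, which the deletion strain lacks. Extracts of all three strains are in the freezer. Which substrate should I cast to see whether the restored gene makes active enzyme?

Ordinary autoclaved parental cells are the natural first choice, and they are right here. A less cross-linked derivative of the same strain, tested with and without wall polymers, becomes useful when an enzyme cannot visibly clear normal walls. Your amidase already gives a sharp band on them, so that difficulty does not arise.

Cast the same gel as before and load equal amounts of protein from the parent, deletion and complemented strains. Renature and stain as usual. If the band returns at the parental position while remaining absent from the deletion lane, activity has been restored.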